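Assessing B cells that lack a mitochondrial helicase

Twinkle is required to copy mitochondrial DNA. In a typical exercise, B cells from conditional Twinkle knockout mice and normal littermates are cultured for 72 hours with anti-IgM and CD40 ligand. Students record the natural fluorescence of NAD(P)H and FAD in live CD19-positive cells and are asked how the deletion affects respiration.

A hasty answer would credit whichever genotype has higher FAD/(NAD(P)H+FAD) with greater respiration. Yet chronically impaired B cells can keep near-resting NAD(P)H after stimulation, which lifts the ratio, whereas acute inhibition lowers it.

Always run unstimulated cells of both genotypes alongside. Allow 45–60 minutes in media with and without glucose, record median intensities, and add approximately 10 µM oligomycin. Respiring cells gain NAD(P)H, while a high ratio with a flat response suggests deficiency. Because laboratories report differing outcomes, verify your interpretation by measuring oxygen uptake.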